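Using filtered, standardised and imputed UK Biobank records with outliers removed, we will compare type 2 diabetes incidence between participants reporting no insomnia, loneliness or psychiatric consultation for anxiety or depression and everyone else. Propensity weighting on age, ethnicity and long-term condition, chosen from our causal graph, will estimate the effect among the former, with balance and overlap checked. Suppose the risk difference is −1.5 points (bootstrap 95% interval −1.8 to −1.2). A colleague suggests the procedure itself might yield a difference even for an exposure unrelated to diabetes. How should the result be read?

Let's send an exposure unrelated to diabetes through each step and see where a difference could arise. Standardising only rescales covariates. Propensity weighting never sees the outcome, so with a random label the scores are nearly constant and both groups keep the same expected risk. Extreme weights could add noise, but three simple covariates with checked overlap leave little room for that. The bootstrap merely resamples, and its interval implies a standard error near 0.15 points. We're about ten standard errors from zero, far beyond plausible estimator bias.

What about filtering, outlier removal and imputation? They can distort an association if exclusion or missingness depends on both stressors and diabetes. To manufacture 15 cases per 1,000, though, they would need to act substantially and differently between groups, and nothing described suggests that. Shuffling the exposure and refitting should give estimates centred on zero, which would answer our colleague about the estimator, though it wouldn't test selection.

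That leaves our causal graph. Something omitted, such as deprivation, could influence both stressors and diabetes and account for part of the gap. That is the usual assumption behind an observational estimate, and it gives us no reason to think weighting invents associations.

So we read the result as a real adjusted difference: people reporting none of the three stressors have about 1.5 percentage points lower diabetes risk than comparable people reporting at least one. If our graph holds, their risk is about 1.2 to 1.8 points lower than it would have been with those stressors.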